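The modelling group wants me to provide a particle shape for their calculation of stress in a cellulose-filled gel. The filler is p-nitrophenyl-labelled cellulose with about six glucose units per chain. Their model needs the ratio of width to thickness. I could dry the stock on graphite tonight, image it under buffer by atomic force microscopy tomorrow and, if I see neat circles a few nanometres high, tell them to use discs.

I should use freshly cleaved mica. This cellulose, once dried and rehydrated, gives measurable sheets there, whereas graphite gives round features that the tip follows poorly. Both are around 4 nm high. On graphite I could therefore get a credible denominator for my ratio and an unreliable numerator, and every stress calculation would inherit the error.

Tonight I will spread 60 µL at about 4 mg/mL over about 1 cm² of mica, allowing 16 hours to air-dry at room temperature. Tomorrow I will rinse with deionised water, gently blow off drops with carbon dioxide, let a nail polish border set and add 220 µL of 50 mM sodium acetate, pH 5.0. I need tapping mode and a probe near 0.25 N/m with a 5 nm tip radius.

Only isolated sheets whose edges survive rescanning will count, with several height profiles each. I cannot assume that particles in the gel look the same. I will send ratios explicitly described as those of mica-bound, dried and rehydrated sheets, for use as starting values.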